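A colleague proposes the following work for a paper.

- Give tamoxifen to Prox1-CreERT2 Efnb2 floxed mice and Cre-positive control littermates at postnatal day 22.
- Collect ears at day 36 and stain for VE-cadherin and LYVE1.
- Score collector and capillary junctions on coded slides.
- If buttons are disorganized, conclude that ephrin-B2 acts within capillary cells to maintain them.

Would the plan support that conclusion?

No. Juvenile ear buttons also become disorganized when Efnb2 is deleted with Pdgfb-CreERT2, which normally spares lymphatic capillaries. Collector damage is the probable cause, and your deletion includes collectors.

Add a Pdgfb-CreERT2 cohort on the same schedule, verify capillary sparing with a reporter, and score its capillaries against induced Cre-positive control littermates. If the defect appears there too, as expected, your Prox1 result cannot establish action within capillary cells. In that case, change the conclusion to say that normal buttons require Efnb2 somewhere in the Prox1-targeted population.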